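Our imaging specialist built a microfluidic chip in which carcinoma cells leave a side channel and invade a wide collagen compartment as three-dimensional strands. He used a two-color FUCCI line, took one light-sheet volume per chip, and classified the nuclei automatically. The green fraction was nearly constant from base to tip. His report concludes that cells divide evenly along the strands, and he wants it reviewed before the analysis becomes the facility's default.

A flat green profile can arise from two opposite slopes. Cells in invading strands exchange places, and those that replicate DNA at the rear may move forward during G2. FUCCI shows both phases in green, so the gradients can cancel. Its red class likewise merges G0 with G1. Switching to EdU alone would not help, since leaders can have the least labeling and still divide most. Reports of this behavior are inconsistent, so he should test his chips as follows.

The essential change is to separate S from G2. At every rank from the tip, he should score EdU for S, cytoplasmic cyclin B1 without phospho-histone H3 for G2, phospho-histone H3 for M, and Ki-67 for cycling cells. He should then plot G2/S and M/Ki-67 beside the raw fractions. Both ratios stay level if cells hold position and phase lengths are uniform. A climb toward the tip points to drift, even where resting leaders dilute the counts. Raw mitotic fractions remain the predictor of divisions per cell.

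Further chips should receive EdU for 15 to 120 minutes, followed by immediate fixation. With drift, young, labeled G2 cells follow the S distribution, and older, unlabeled ones gather in front. Some of the youngest may really be in late S.

Time-lapse counts of divisions per cell-hour at each position will exclude prolonged mitosis. Because random motion swamps individual paths, he should align roughly a hundred tracks backward from division and average their signed velocities relative to the advancing tip, looking for forward motion confined to G2.

Last, he should solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit for each phase fraction ρ at distance x from the tip. Diffusivity D and velocity V come from tracks, with negative V in G2. Transition rates come from phase durations, cycle entry is fitted to the S profile, and each mitosis yields two cells. Matching the observed mitoses would show that the drift suffices.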